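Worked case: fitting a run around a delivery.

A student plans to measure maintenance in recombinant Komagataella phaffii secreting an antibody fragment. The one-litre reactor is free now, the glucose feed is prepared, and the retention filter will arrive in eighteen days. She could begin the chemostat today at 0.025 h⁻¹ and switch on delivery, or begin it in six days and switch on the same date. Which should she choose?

The options end in the same assay but differ in what the cells experience on the way. An organism's condition reflects its recent upkeep, and a change of regime need not reset it. Thus human stem cells kept in one maintenance medium can convert into blood vessel progenitors less completely than those kept in another, under identical induction, for reasons still unknown.

Here the upkeep is the slow chemostat. Starting today seems to buy a more secure steady state, but risks a high maintenance estimate that the student would attribute to her strain or its product.

She should start later. Eighteen days at this rate, compared with twelve, can nearly double this yeast's maintenance near zero growth and reduce both viability and biomass yield. That comes from limited experience with one strain, and neither a mechanism nor a threshold is established. The usual five volume changes describe medium washout, so she needs a maximum as well. She should count back twelve days from delivery, allow for the initial batch, confirm steady state, and switch at about seven volume changes, doing likewise in every repeat.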